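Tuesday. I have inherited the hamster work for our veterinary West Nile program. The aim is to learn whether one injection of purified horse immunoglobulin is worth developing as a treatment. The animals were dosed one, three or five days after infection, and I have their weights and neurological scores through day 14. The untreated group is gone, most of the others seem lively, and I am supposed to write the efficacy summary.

I should extend observation for months before calling any hamster protected. One injection might just buy time, even with intact immunity, so outlasting controls cannot establish survival, and neither could clean scans. In mice, neurotropic virus can return two to three weeks after treatment and kill over two months after infection.

I'll mark this summary as interim, keep scoring, and plot each dosing day separately. I expect the earliest to fare best, although limited evidence points the other way. Experience differs across labs, so I need to see whether our hamsters relapse at all.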